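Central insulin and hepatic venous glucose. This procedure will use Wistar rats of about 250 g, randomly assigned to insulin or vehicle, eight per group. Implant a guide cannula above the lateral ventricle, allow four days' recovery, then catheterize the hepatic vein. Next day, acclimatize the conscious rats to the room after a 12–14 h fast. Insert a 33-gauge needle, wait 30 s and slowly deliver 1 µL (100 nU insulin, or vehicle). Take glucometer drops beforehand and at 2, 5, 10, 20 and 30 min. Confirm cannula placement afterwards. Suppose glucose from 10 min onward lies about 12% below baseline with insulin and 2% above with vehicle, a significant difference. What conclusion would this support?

The procedure itself could move glucose, so it is worth comparing its scale with your effect. One microlitre is small beside a few hundred microlitres of cerebrospinal fluid. Six drops total roughly 0.1 mL or less, against about 16 mL of blood, and modest catheter discards would not change that much. Handling tends to raise glucose, and the vehicle rats undergo all the same steps. Their 2% rise shows that the net procedural effect is far too small, and in the wrong direction, to explain a 14-point separation.

Could insulin leak out and act peripherally? Your 100 nU is about 3.5 pg, or 0.6 fmol. Even if it all entered roughly 10 mL of plasma at once, it would add only 0.01 µU/mL to a fasting level of around 10 µU/mL. That is about a thousandth, so leakage cannot plausibly account for the fall. The injectate itself is about 0.6 nM, enough to engage receptors near the delivery site, although it will dilute quickly.

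The remaining limit is that hepatic venous concentration reflects incoming glucose and blood flow as well as liver output. A 12% fall fits reduced production, but increased peripheral uptake could contribute.

With placement confirmed, the result would support the conclusion that insulin acts within the brain to lower hepatic venous glucose in conscious, fasted rats, by about 14 percentage points relative to vehicle from 10 to 30 minutes. Attributing that specifically to reduced hepatic production, or to a particular nerve, would need flux measurements or blockade experiments.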